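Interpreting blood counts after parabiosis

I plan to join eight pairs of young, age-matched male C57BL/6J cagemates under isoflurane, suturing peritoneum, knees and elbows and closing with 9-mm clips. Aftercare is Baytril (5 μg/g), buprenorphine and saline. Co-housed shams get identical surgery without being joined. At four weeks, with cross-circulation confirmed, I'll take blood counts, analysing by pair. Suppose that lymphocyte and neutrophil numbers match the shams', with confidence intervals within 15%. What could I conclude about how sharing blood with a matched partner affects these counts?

You could conclude that sharing blood with a matched partner has little or no effect on circulating lymphocyte and neutrophil numbers at four weeks. Your intervals would argue against changes larger than about 15% in either direction.

Confirmed cross-circulation means that the mice really did exchange blood. Analysing by pair respects the dependence between partners, and the narrow intervals make this positive evidence of similarity. The shams account for anaesthesia, wounds and drugs.

The shams do not experience being attached, and stress from attachment could lower lymphocytes and raise neutrophils. Had the counts differed, that would have been a competing explanation. To account for matching counts, however, it would have to be cancelled by an opposite, nearly equal effect of shared blood on both cell types. There is little reason to expect that. The partners are syngeneic and of the same age and sex, so each receives essentially the same blood that it gives away, with no foreign tissue antigens to react against. Joining them doubles the blood volume along with the marrow and lymphoid tissue that supply it, so cell concentrations should stay about the same. By four weeks, the acute response to surgery should also have largely subsided.

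You can report that, in young male C57BL/6J mice, four weeks of parabiosis with a matched partner left both counts within about 15% of sham values.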